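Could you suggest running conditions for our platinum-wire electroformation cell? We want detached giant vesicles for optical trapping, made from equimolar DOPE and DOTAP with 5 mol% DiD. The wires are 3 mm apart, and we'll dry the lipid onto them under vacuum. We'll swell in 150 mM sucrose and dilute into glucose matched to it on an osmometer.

Bursting on dilution is the usual fear, but your matched solutions take care of that.

I would look at how much of the membrane is probe. A reporter added by the percent can shift a material's phase boundaries, so that it remains liquid yet loses the layered arrangement from which vesicles grow.

At your loading, dye promotes bridges between DOPE/DOTAP bilayers from around 20 °C. On ITO slides, probably for that reason, the mixture gives essentially nothing usable unless cooled, even in a stronger field. I suspect that wires will be no different, since the film is the same, and you could end up rebuilding a perfectly good cell.

Choose the temperature to keep all three components lamellar together. Start with three hours at 3 ± 1 °C, measured in the sucrose. Voltages won't carry over from slides, so work upward from your cell's DOPC amplitude in cold runs. Then repeat the best setting at room temperature and count the vesicles that sediment from each preparation. That comparison should tell you whether wires need the cooling too.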